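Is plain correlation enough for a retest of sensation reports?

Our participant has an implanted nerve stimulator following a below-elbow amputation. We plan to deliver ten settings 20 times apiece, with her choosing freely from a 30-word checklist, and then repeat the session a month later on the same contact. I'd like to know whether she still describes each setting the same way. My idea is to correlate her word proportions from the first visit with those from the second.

Yes, go ahead with that.

Correlating words causes trouble when you compare different people to see whether their sensations change at the same settings. One person's "tapping" may occupy the place of another's "pulsing," so a common transition ends up in unmatched columns. That is when you would calculate distances between stimuli within each person and correlate those.

Both of your tables come from one woman, and you are asking whether her descriptions hold steady. If she replaces "tapping" with "pulsing" next month, her description has changed, and your measure should register it.

Build a setting-by-word table for each visit, using proportions of felt trials. Leave out any setting that she fails to feel on more than a quarter of presentations, and keep the same rows and columns in both tables. Then calculate Pearson's r between visits across the 30 words for each setting, and plot one visit against the other.

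Report those correlations, and name the words that she used more or less often at the second visit.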